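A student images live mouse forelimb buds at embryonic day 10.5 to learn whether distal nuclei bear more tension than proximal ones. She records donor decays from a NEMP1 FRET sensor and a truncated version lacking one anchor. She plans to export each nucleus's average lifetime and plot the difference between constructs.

**Which lifetime should she export?**

She should export the slower component, fixing the fast lifetime from a whole-field fit. Averaging includes probable autofluorescence.

**Must the control read shorter?**

No. Most do, but limited evidence shows reversal for NEMP1 and nesprin-2G in mouse embryos. Negative differences therefore cannot establish compression.

**What makes her comparison trustworthy?**

She should compare construct means, verify matching localisation and a regionally stable control, and confirm that a donor-only construct reads longest. If Rho-kinase inhibition shortens the sensor's lifetime against vehicle, she can compare that sensor between regions, using embryos as replicates.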